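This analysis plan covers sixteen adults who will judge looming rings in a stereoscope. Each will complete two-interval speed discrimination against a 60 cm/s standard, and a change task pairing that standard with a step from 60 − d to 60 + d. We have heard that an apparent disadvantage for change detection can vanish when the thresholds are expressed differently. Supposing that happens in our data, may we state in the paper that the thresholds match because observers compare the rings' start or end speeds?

We may present that as the probable explanation, but not as an established cause. In adults judging upward looming steps, scoring the full step produces a clear deficit, and scoring the difference between intervals removes the evidence for it. The factor of two between these scores is arithmetic and will be stated outright. The strategy is an inference, because an observer who attends to the step but uses it inefficiently can also produce matching thresholds.

The primary analysis will fit accuracy against d in the change task and against Δ, test speed minus 60, in discrimination. We will extract 75% thresholds and estimate the within-observer ratio d/Δ with a 95% confidence interval. Only an interval wholly above 1 will count as a change deficit.

A labelled secondary analysis will give 2d, noting that this scale puts an equally sensitive observer at roughly 1.4 to 2 times the ordinary threshold.

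A firmer claim about strategy would call for an added condition with base speeds varying widely between intervals. With our fixed standard, we will describe a match as "most likely reflecting comparison of start or end speeds".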